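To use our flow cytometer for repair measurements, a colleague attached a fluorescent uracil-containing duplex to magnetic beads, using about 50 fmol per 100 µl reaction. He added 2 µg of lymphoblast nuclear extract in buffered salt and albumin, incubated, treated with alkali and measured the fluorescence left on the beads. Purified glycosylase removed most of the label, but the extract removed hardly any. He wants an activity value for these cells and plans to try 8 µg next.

Quadrupling the extract is likely to make matters worse. Beads carrying a trace of DNA face the same difficulty as coated wells: the extract's DNA-binding proteins have little else to occupy, and they probably shield the uracil. Purified enzyme lacks these proteins, so its success does not validate the extract reading.

He should first add nonspecific competitor to all tubes, standards included, beginning with herring sperm DNA at 1 µg/ml. At his largest extract load, he should titrate it and adopt the lowest concentration that maximizes cleavage without shifting the standards. A series of extract dilutions should then give calibrated activities proportional to protein, and the slope is the value he wants.

In wells without competitor, inhibition sets in at around 0.5 µg, but that figure rests on limited evidence and may differ on beads. He can check directly by exposing beads to extract and then to excess purified glycosylase before the alkali. Less cleavage than on beads given purified enzyme alone points to covered substrate, and sufficient competitor should close the gap.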